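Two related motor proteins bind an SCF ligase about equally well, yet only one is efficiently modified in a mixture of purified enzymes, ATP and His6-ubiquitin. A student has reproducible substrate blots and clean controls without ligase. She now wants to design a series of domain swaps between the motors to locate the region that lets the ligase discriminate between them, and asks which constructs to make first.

Domain swaps will map whatever causes the difference, so first work out what that difference contains.

Each shifted molecule arises from a reaction involving both a motor and the supplied ubiquitin. Its rate can depend on that pairing. In particular, His6-ubiquitin can be attached poorly to one substrate and normally to another by the same ligase. Thus:

measured rate gap = untagged rate gap + rate lost to the tag by the weak motor − rate lost by the strong motor.

A shared mixture does not make those losses equal. The swaps could therefore end up mapping sensitivity to a purification tag.

To isolate the untagged gap, assay both motors with tagged and untagged ubiquitin in parallel, holding concentrations and E2 constant. Quantify the unmodified band U below saturation, plot 1 − U(t)/U(0), and compare early ligase-dependent slopes.

If the gap closes without the tag, these data offer no preference to map. If it persists, make the swaps and assay them with untagged ubiquitin. The effect is thinly documented and a charge-based explanation is untested, so inspecting the motors' surface charge cannot replace this check.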